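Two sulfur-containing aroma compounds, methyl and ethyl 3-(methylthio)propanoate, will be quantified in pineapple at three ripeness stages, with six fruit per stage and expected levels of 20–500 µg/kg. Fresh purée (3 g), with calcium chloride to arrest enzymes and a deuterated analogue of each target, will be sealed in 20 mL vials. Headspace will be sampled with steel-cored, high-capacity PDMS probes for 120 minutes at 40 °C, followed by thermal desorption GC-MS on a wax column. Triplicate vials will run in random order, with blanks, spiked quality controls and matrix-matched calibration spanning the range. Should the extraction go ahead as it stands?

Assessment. Two hours at 40 °C gives fresh pineapple time to change its ester content, and this is the most direct way the measurement could become biased. Deuterated standards track losses after spiking, but cannot correct for new analyte made from fruit precursors, particularly ethyl ester in ripe, ethanol-rich tissue. Such synthesis requires active enzymes, however, and calcium chloride is included to arrest them. Uncatalyzed by enzymes, esterification or transesterification in a dilute aqueous purée at fruit pH should be negligible over this period.

The thioether groups could oxidize during extraction or react on hot steel during desorption. These compounds are much less reactive toward metal than free thiols, though, and the extraction is mild. Each also has its own isotopic analogue, which should suffer essentially the same fractional loss. Labels on the usual methyl or ethyl positions will not exchange under these conditions, and the spiked controls would expose a substantial recovery problem.

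Ripening greatly increases other volatiles and changes sugar content, raising the possibility of stage-dependent uptake. PDMS absorbs compounds into its bulk, so the competition for sites that affects porous adsorbents is of little concern, especially with a high-capacity phase. Changes in partitioning, or incomplete equilibrium at 120 minutes, act almost equally on analyte and standard. Both are small, moderately soluble molecules that should mix readily through purée, and matrix-matched calibration covers their response ratio.

Sensitivity also appears sufficient despite the modest affinity of PDMS for somewhat polar esters. Each vial contains about 60 to 1,500 ng of a target, so even 1% recovery at the lowest level supplies 0.6 ng, ordinarily measurable by GC-MS using characteristic ions. The range spans only 25-fold, and a wax column suits these compounds. Blanks and randomized order already address carryover and drift.

None of these mechanisms is likely to distort the comparison among ripeness stages, and confidence in the design is high. The extraction should go ahead as it stands.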